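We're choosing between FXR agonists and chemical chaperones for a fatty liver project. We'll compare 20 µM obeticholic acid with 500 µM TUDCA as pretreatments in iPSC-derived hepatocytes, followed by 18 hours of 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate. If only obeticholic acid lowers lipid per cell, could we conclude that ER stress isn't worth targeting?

You would be comparing two mechanisms at one extreme level of challenge. That needn't handicap them equally: a treatment aimed at one contributor can look inert while another, able to reduce the bulk of the response, looks excellent.

Thapsigargin contributes less than half the signal in your mixture. Obeticholic acid can still remove about three quarters of the lipid, whereas TUDCA does essentially nothing, possibly because the combined stress is too much for it. So your supposed result is the expected one, and could lead you to abandon a pathway that matters at milder loads.

The 200 µM palmitate can fully mask the rescue TUDCA gives at 0–50 µM. Before deciding, test it at 0, 50, 100 and 200 µM with oleate unchanged. Include matched fatty-acid-only wells, with and without TUDCA, so you can express rescue against the lipid thapsigargin actually adds. Keep obeticholic acid, given 24 hours ahead, as your positive control in the full cocktail. Judge the chaperone chiefly at 0 and 50 µM, after checking that it lowers CHOP and spliced XBP1 at about 4 hours.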